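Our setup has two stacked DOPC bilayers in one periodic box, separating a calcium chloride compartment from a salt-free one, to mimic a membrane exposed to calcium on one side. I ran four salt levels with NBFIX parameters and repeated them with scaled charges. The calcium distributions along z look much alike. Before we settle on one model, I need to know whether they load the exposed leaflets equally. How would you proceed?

I would base the decision on direct coordination. Water penetrates the headgroups, so calcium can linger at phosphate depth with its hydration shell intact. NBFIX favours that state by adding short-range repulsion, and can bind far less to DOPC while giving a similar z distribution.

For each snapshot, mark an ion as bound if its nearest phosphate or ester carbonyl oxygen lies within 0.325 nm, allowing for periodicity. Check this distance against the first minimum of each model's Ca–O radial distribution function. Average the number of marked ions and divide by the lipids in the two exposed leaflets, since the other two see no calcium.

Next, take the calcium-to-water number ratio at the centre of the salty compartment and multiply by 55.5 M. Plot loading against this bulk value for all eight runs. Equal salt additions will not leave equal concentrations when binding differs. Trust only runs in which ions keep exchanging.

Should you introduce phosphatidylserine, its carboxylate oxygens belong in the selection too, and you can no longer presume that NBFIX is the weaker binder.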